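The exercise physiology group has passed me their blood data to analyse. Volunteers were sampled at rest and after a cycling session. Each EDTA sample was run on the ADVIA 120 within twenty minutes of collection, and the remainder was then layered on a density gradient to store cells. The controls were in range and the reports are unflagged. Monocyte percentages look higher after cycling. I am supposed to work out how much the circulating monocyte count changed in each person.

An ADVIA differential rests on myeloperoxidase staining, so it is trustworthy only while neutrophils stain as the instrument expects. Putting them through dextran or a gradient causes enzyme release, and some are then read as monocytes. Had these reports come from the harvested cells, I would need slides or flow cytometry to establish their composition.

The order of work settles it for me. Each sample was measured as fresh blood, and only the remainder went onto the gradient. A later separation cannot alter an earlier reading, so I can use the automated differentials in the normal way.

For each draw, I will multiply total leukocytes by the monocyte fraction to obtain an absolute count, since percentages also move when other populations change. I will subtract each volunteer's resting count from their count after cycling, plot the paired values and report the mean change with its confidence interval. My methods paragraph will state that the counts came from fresh whole blood, and I see no reason to request further measurements.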